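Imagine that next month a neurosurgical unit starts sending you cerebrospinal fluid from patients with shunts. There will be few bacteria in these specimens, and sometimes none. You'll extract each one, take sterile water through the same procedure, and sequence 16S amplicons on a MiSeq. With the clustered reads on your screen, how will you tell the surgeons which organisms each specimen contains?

Contaminants in data like these behave in two ways. A few abundant ones often get into every reaction, while the minor ones flicker in and out. Give one water extract five PCRs, and most species will show in a single tube. So when you say, "It wasn't in my water," you have proved very little. Subtract the controls and you may let through a third or more of the contaminants.

The steady contaminants offer you something better. Begin by actually running those five PCRs, and see whether a dominant contaminant is common to them. Divide the extract, please. Dividing the PCR product hides the flicker.

If you find one, throw out clusters below 50 reads and note the five biggest contaminants in each of the run's extraction controls. Now look inside one patient's specimen. Which of those is largest there? Call its count C, and let's pretend it's 5,000.

Above 5,000, you accept a taxon, even if there's a trace in the water. From 1,000, which is 0.2 times C, up to 5,000, you say "likely," and only if it's in none of the blanks. Why just likely? Because a sporadic contaminant occasionally reaches four-fifths of C. Below 1,000, you leave it out. Then you find C afresh for the next patient.

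Expect a few percent of contaminants to survive, and about a sixth of true detections to vanish, though these rough figures rest on limited evidence from dilute mock communities. Sparse replicates may still differ, and you can't resolve an infection by one of the dominant contaminant species.

Nor is 0.2 guaranteed for your kit. Plot your blank taxa relative to each replicate's leader, and cut where the sporadic ones become rapidly more numerous. Confirm that with a diluted, staggered mock, and again with each reagent lot.

And if the blanks or the specimen offer no such reference? Measure the load by qPCR. When it's substantial, accept the taxa. When it's low, repeat the PCR and give the surgeons only organisms that come back and that your controls don't account for.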